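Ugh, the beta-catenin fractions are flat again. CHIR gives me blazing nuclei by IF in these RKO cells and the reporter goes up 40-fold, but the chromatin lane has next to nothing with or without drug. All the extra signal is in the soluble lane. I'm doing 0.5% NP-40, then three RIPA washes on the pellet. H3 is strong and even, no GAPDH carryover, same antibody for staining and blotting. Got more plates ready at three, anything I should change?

Drop the RIPA washes, or crosslink first. They are probably stripping beta-catenin off chromatin while H3 stays put, and NP-40 may release some even earlier.

At three, with and without CHIR:

1. Lyse in isotonic buffer with 0.1% NP-40 for about three minutes on ice, then spin at 800 × g for five minutes.
2. Wash once without detergent, and sonicate the pellet in SDS buffer. Call this fraction nuclear.
3. Run one pair the old way, keeping each wash separately, and load equal cell equivalents to see where the signal leaves.
4. If you need washed chromatin, crosslink another rinsed pair with fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench with 30 mM Tris pH 8.0 for 15 minutes, prep the old way without reducing agents, and reverse by heating with DTT. Washout varies between labs and DSP may not hold beta-catenin, so check against step 3, your IF and GAPDH carryover.

If it still escapes, crosslink the next plates with 1% formaldehyde for ten minutes and do ChIP-qPCR at AXIN2. Expect a strong soluble increase regardless, because CHIR stabilizes cytoplasmic beta-catenin too.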